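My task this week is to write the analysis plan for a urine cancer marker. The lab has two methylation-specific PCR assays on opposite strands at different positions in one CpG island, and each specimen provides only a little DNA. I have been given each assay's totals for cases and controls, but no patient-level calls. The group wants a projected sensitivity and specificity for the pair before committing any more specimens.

These totals arise from whichever tumor fragments happened to survive and land in each reaction. The two assays need different fragments and different converted strands, so I cannot assume the weaker assay's patients are a subset of the stronger one's, even if the whole island is methylated.

Independence is my better anchor. With totals a and b among N cases, it gives U = a + b − ab/N. Shedding links the assays somewhat, so I will report M + k(U − M), taking M as the higher total and k as 0.7. I must forecast controls likewise, because accepting either result also collects both assays' false positives.

The plan will specify both assays for everyone, with the stronger signal entered once for the island. Since my k is only a thinly supported starting guess, I will request a pilot on actual urine, estimate k = (C − M)/(U − M) from the combined count C, and bootstrap by patient. Then we can weigh added cases against added false positives and reassess our threshold.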